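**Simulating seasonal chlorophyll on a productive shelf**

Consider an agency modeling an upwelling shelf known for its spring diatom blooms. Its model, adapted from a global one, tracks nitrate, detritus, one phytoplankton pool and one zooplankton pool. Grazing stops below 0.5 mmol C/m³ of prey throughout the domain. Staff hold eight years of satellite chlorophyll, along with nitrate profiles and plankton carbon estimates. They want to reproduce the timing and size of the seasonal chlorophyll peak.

A single feeding threshold can mislead when a model contains several sizes of grazer and competing phytoplankton. It appears to overprotect the smallest cells, so diatoms can become scarce while total chlorophyll stays plausible. Such models call for trying thresholds that rise with grazer volume.

This model, however, has one phytoplankton pool and one grazer. There are no competing size classes for the threshold to favor, and the question concerns only the total. The agency should keep its single threshold and calibrate in the ordinary way.

1. Check the simulated temperature, mixed layer depth and nitrate supply, since biological tuning can conceal errors in the physics.
2. Keep the existing grazing response. A usual form is g = gmax·X/(X + k), with X = max(P − T, 0). Here P is phytoplankton carbon, T is 0.5 mmol C/m³, gmax is the maximum specific ingestion rate and k is the half-saturation constant. Multiply g by zooplankton biomass to obtain the grazing loss.
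3. Spin up the model until its seasonal cycle settles, and convert phytoplankton carbon to chlorophyll with a stated ratio.
4. Reserve two years of observations. For the other six, sample the model at the places and dates with valid satellite data, and compare log chlorophyll, peak date and peak height.
5. Adjust growth, grazing and mortality parameters within plausible ranges. Include T in the sensitivity runs, because it affects how much phytoplankton survives between blooms.
6. Compare nitrate and the zooplankton-to-phytoplankton carbon ratio with the field data, to catch errors that cancel in chlorophyll.
7. Freeze the parameters and evaluate the two reserved years.

If those years are reproduced adequately, the model is fit for the agency's purpose. Its output should be reported as total phytoplankton, since it makes no prediction about which groups form the bloom.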